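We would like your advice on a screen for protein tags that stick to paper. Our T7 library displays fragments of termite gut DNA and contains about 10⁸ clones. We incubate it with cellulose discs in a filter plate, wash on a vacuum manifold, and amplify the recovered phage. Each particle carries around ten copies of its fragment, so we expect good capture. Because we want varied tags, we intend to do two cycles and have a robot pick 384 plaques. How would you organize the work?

Put your effort into more cycles before more picking. Even multivalent phage may gain only 10- to 15-fold per cycle on a carbohydrate, once amplification is counted. Two cycles would bring a single clone to about two per million at best. Your robot would have less than a one in a thousand chance of picking it, and the variety you saw would mostly be background.

First measure the gain, E, because a rough figure from coated wells may not transfer to discs. Dilute a known cellulose binder into insertless phage at several ratios down to 10⁻⁸, and follow successive cycles by plaque PCR.

Next calculate cycles as log(target odds/starting odds)/log(E), with odds equal to f/(1−f) for clone fraction f. At the provisional rate, reaching 10% takes six or seven, so schedule eight. Keep every pool, sequence recurring inserts, and test the purified tags on paper.

Late pools may hold only a few winners. For more variety, deep-sequence the earlier pools and look for clones whose frequencies are rising.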